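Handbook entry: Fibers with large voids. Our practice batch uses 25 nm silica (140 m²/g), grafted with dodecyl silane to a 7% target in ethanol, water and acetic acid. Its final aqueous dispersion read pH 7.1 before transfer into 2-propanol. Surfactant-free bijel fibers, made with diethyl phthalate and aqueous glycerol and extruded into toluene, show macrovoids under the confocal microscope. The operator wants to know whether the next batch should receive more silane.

Yes, increase the silane. Poor structure can also come from leftover grafting acid, since three water washes leave particles near pH 3 and the effect carries into alcohol. This batch left water at pH 7.1, already within the working range of 7–8, so low coverage is the sensible explanation.

1. Graft fresh silica at 70 °C to a 17% target, using 0.16 mmol of silane per gram. This coverage suits pH 7, whereas going up to about 20% risks coarse structures.
2. Repeat the previous workup to the same final pH, so that coverage is the only change.
3. Centrifuge and redisperse twice in 2-propanol, finishing at 30–40 wt% solids. Confirm that the particles remain near their primary size, because aggregation would confuse the result.
4. Cast the usual near-critical precursor with 16 wt% particles, keeping the extrusion settings fixed for a fair comparison.
5. Measure pores from the center to the edge, because a fine rim can conceal a coarse core.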